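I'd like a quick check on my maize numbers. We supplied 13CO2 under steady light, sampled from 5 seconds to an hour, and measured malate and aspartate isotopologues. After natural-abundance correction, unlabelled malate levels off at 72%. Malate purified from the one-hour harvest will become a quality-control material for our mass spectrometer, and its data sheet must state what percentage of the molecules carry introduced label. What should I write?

Most people would subtract 72 from 100, and that is right here. Write 28%, with the uncertainty from replicate measurements of the purified batch.

That subtraction can mislead when the aim is to size the C4 cycle pool, because slowly labelled, non-photosynthetic malate gets counted too. Evidence on how much it adds is mixed, so anyone making that claim should check against an early regression on aspartate. Your data sheet only describes the contents of a vial. Every labelled molecule belongs in the count, whichever pathway made it.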